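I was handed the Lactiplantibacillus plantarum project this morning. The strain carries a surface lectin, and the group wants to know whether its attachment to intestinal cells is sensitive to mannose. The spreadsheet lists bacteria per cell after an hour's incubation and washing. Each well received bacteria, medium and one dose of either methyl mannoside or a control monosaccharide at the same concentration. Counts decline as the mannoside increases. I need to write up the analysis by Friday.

Could the additive itself be sticking bacteria to cells? That would concern me with a whole recombinant adhesin, which can hold both partners and turn inhibition into enhancement. I would then need a fragment that bound only the host cells. But these wells received a free monosaccharide, which occupies one binding pocket and cannot span two surfaces.

I'll do the ordinary analysis. At each dose, R is the mannoside count divided by the control-sugar count, and percent inhibition is 100 × (1 − R). A reproducible decline supports mannose-sensitive attachment, although it doesn't identify the lectin responsible.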